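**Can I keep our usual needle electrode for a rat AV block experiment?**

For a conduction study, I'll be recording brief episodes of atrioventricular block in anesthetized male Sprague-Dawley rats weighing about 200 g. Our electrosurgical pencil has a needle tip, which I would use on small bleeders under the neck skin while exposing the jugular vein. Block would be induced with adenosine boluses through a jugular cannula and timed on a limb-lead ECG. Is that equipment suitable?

Get the cannula securely into the vein so that you can give each bolus quickly and flush it straight away. Adenosine disappears from blood within seconds, so consistent delivery matters most here. Your usual needle tip is fine.

The warning you may have heard concerns destroying the atrioventricular node. In 200 g male Sprague-Dawley rats, a needle buried in the heart at 20–25 W often sticks and causes fatal hemorrhage. People doing that operation should try a polished, blunt tip on the heart's surface and verify it locally, as not every lab has the same trouble.

Your needle only touches small vessels in the neck. The drug produces the block, and no electrode enters the heart, so that injury cannot arise.

Use your normal low setting for hemostasis, staying away from the jugular wall and the vagus nerve. Hold body temperature and anesthetic depth steady, keep injection and flush volumes constant, and time the run of P waves that fail to conduct. Let the rhythm return to baseline between doses, and go ahead with the equipment you have.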